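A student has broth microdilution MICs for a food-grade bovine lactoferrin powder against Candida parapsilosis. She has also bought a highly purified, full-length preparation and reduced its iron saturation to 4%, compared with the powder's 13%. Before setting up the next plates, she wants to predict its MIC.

Only the purified preparation is known to be full-length. An MIC reflects empty iron sites plus any antifungal fragments, so similar empty fractions, here 0.96 and 0.87, cannot guarantee similar MICs. If the powder is fragment-rich, the stripped protein could remain about 16-fold weaker, although evidence for that figure is thin. Two contributing variables require two comparisons. After checking fragments on an overloaded gel, assay both products untreated, iron-depleted and iron-loaded. Compare within products for iron, and between depleted products for source. Losing activity on loading does not exclude fragments.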